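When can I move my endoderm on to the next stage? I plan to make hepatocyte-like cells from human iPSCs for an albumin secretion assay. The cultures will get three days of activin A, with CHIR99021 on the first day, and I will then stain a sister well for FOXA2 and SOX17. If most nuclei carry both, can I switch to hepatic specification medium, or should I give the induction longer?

Your inducer is activin A and your target is definitive endoderm, for which FOXA2 and SOX17 together are the standard readout. You can take that stain at face value.

The setting in which FOXA2 can prompt a premature switch is midbrain dopaminergic differentiation. There, in at least one human pluripotent line, a short exposure to the Hedgehog agonist purmorphamine makes FOXA2 widespread while leaving EN1 low. Continuing the drug raises the EN1-positive fraction markedly without changing the FOXA2 percentage. Someone short of EN1 in those cultures should keep 2 µM purmorphamine until patterning ends and score EN1/LMX1A co-expression.

You have no purmorphamine to withdraw and no midbrain identity to establish, so none of that argues for more activin. Count the nuclei positive for both FOXA2 and SOX17 as a share of all nuclei, using several fields from the centre and edge of the well. If the large majority carry both, change to hepatic specification medium on schedule.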